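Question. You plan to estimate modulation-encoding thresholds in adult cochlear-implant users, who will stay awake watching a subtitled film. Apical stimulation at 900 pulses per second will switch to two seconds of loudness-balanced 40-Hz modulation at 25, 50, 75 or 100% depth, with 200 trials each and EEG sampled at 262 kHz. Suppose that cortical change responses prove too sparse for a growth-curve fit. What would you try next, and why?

Model answer. Sleep is the usual suspect when cortical responses are small, but these listeners are awake.

The weakness is that one particular consequence has been made the sole evidence for a process. If that consequence has requirements of its own, the process can occur unreported. In kidney cells grown on chips, for instance, some compounds kill without raising the standard injury marker in the outflow, possibly because they hinder its release.

Here, encoding corresponds to the injury and the change response to the marker, so sensitivity would be understated. Although the reason is unknown, implant users usually show no change response below full depth, even where modulation is still encoded. A different curve would still give inflated or indeterminate thresholds.

I would look for the 40-Hz steady-state response in the modulated part of the same trials. Using the mastoid opposite the implant, referenced to Cz, I would interpolate across each pulse artifact before filtering. Because leftover artifact can pass a significance test, I would add full-depth runs at 34, 37, 40 and 43 Hz and calculate latency from the phase slope. A value of 30–50 ms indicates neural activity, while one near zero makes that participant unmeasurable. I would then discard the noisiest 5% of segments, test the 40-Hz Fourier coefficients with Hotelling's T² at p < 0.05, and report that threshold lies at or below the shallowest significant depth.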